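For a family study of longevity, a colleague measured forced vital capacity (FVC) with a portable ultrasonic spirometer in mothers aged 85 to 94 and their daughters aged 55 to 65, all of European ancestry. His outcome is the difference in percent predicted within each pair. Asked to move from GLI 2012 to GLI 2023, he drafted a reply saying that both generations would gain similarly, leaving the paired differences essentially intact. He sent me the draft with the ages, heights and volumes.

The reply needs revising, because the generations should move in opposite directions, and pairing cannot cancel that.

GLI 2023 assigned each ancestry group a single weight per sex. Europeans, whose predicted volumes are largest, still dominate the oldest weighted data, and the refitted curve apparently absorbs this as slower decline. Nothing confines it to the range of the earlier equations. At average height, its FVC prediction passes the European one at about 78 in women and 91 in men. The mothers should therefore lose points while their daughters gain.

I recommended these steps.

1. Evaluate both female equations over the observed ages and heights, and mark where they cross. Expect an earlier crossing in women taller than 163 cm.
2. Multiply each woman's old percent predicted by her old prediction / her new prediction, then recompute the paired differences. This step matters most.
3. For each equation, calculate relative annual decline as 100 × [P(age) − P(age + 1)] / P(age), where P is predicted volume. All 2012 groups should agree, which checks the code. Expect the 2023 decline to be about a third smaller in women between 65 and 95.
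4. Rerun the comparison with GLI 2012 Other, which averages the four groups while preserving their age trajectory. Respiratory societies recommend GLI 2023, so show both if the conclusions differ.
5. If reference sample counts are obtainable, multiply each group's count in each age band by its weight, and divide by the sum of those products in that band. Shares that trend with age warn that ancestry and age are confounded.

He should also state the limits. The weighting explanation has not been confirmed by refitting, and these differences between equations have not been validated against clinical outcomes. Both references have few data at the mothers' ages, so neither can be assumed to describe healthy aging better.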